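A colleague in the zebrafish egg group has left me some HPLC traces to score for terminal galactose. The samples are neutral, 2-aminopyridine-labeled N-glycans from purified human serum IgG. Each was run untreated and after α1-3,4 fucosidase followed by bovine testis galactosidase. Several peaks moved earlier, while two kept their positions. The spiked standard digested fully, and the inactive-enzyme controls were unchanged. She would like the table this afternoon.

Hastily labeling those two peaks unresolved would throw away good negatives. Unchanged peaks mislead when the material may contain galactose linked β1-4 to galactose, as zebrafish eggs do, because that cap defeats both the bovine galactosidase and the fucosidase. These glycans come from human serum IgG, where galactose sits on GlcNAc and that cap is not a concern. The standard therefore tests the relevant bond, and it digested. I will score the shifted glycans as having terminal galactose and the two resistant ones as lacking it, then send the table without extra checks.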